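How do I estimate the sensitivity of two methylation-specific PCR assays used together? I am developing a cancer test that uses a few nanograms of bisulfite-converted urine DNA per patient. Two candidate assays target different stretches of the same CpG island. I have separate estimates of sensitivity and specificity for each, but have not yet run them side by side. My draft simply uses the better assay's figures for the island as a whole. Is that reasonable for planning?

Each positive in data like yours arises when an intact methylated template reaches the tube and amplifies. A few nanograms of urine DNA may contain very few tumor copies. Fragmentation puts your two regions on separate pieces, which may be recovered unequally, and conversion makes each strand a separate template. Even a fully methylated island can thus register in only one assay. Neither nested PCR nor collection after a rectal exam eliminates this, so your draft probably understates both detections and false positives.

1. Calculate the independent yield first. If the assays detect a and b of N cases, U = a + b − ab/N. Choosing this starting point matters more than fine-tuning what follows.

2. Allow modestly for their shared dependence on tumor shedding. Forecast M + k(U − M), with M the larger count and k about 0.7. If each detected 25 of 100, you would plan on about 38, with the independent value of 44 still plausible.

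3. Apply both formulas to the control counts to forecast the loss of specificity.

4. Use short, separated amplicons, preferably on opposite strands, and run both on everyone. Accept either as a positive, retain the stronger methylation signal, and score the island only once.

5. Pilot with patient urine, whose fragmentation cell line DNA does not reproduce. With C cases positive by either assay, estimate k = (C − M)/(U − M), bootstrapping patients for an interval. Keep both assays if the added cases are worth the added false positives, then confirm that your panel cutoff still meets your specificity target.

Evidence for 0.7 is limited, and pairs vary widely. Expect less gain if tumor DNA is plentiful or one assay already finds nearly all methylated tumors. Patchy methylation, strand effects and assay error could also cause disagreement. To test the sampling explanation, see whether repeating one assay on a fresh aliquot adds as many cases.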